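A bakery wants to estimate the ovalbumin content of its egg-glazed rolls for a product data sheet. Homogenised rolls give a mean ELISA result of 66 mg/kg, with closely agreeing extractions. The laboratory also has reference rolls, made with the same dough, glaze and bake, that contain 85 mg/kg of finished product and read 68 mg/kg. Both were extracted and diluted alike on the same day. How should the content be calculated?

An ELISA sees only the protein that comes out of the food in a form its antibodies recognise. Write the reading as y = R(c) × c, where c is the true content and R(c) is the recovery at that content.

A reference of known content c0 reads y0 = R(c0) × c0. Dividing one equation by the other and rearranging gives

c = y × (c0/y0) × R(c0)/R(c).

The usual correction takes the last ratio to be one. That can fail when a concentrated reference is used for a baked sample containing only a few mg/kg, because trace recovery may be about half as large. References near the trace level are then needed.

Here the sample reads 66 and the reference reads 68, after the same preparation. They lie at practically the same point on the response curve, so their recoveries are practically equal and the ratio drops out.

The ordinary correction is therefore sound. Recovery is 68/85 = 0.80, and the content is 66/0.80. Report about 83 mg/kg with the usual measurement uncertainty.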